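A mouse that freezes little during fear training might be dismissed as a naturally poor learner. But C57BL/6J mice that first watch others being trained freeze less in their own session if housed alone from a day before watching. The mechanism is unknown. The general point is that a uniform test does not cancel what came before it.

**Exercise**

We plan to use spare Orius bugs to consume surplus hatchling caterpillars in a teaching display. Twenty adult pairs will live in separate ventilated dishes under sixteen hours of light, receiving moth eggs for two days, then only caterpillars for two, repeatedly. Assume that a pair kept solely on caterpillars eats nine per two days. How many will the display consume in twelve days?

**Solution**

The assumed rate and the display involve the same meal but different preceding days, and animals bring their condition with them. Earlier feeding is to the bug what earlier housing is to the mouse, although no common mechanism is implied. The rate of nine describes undernourished bugs, so multiplying it by twenty pairs and three periods, to get 540, overstates demand.

After two days of rich eggs, Orius mostly ignores inferior prey for the next two, probably living on reserves. Consumption falls to about a third, although no other prey is offered. Multiply by a provisional 0.3 and expect about 160 caterpillars, against 1,080 on caterpillars throughout. Offer a surplus, and count those left at each change to refine this rough figure.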